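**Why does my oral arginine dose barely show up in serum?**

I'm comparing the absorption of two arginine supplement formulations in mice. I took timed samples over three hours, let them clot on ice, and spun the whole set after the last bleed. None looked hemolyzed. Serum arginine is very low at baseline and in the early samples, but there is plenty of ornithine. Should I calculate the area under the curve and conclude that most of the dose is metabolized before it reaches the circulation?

**Best answer:** You can't conclude that yet, because the conversion may have happened in your tubes. Mouse blood left on ice for around two hours can yield plasma with under 20 µM arginine and over 150 µM ornithine, even after a clean draw. Arginase is the probable cause. Your earliest samples waited longest, which could distort the entire curve. Dosed mice do make ornithine from arginine, but the dose cannot explain your baseline.

Repeat the experiment with EDTA plasma, which needs no clotting time. Centrifuge every sample the moment you have it, snap-freeze the plasma, and keep it at −80°C. Log each interval from bleed to freezing, and deproteinize as soon as the samples thaw, since plasma carries arginase too.

The evidence for this effect is limited, and its size in serum is uncertain. You can check by dividing several draws between immediately separated plasma and your original procedure. Don't rescale the old curve, because losses differ between tubes. Calculate exposure from the new samples.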